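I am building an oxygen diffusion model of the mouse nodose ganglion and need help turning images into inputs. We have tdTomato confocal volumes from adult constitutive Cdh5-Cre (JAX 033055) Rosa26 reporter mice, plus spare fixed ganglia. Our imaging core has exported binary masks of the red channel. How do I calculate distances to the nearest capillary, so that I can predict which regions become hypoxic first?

A distance transform of those masks is the standard route, but it would probably turn neurons into oxygen sources and hide hypoxia. Your driver also marks almost all nodose neurons, probably following transient embryonic Cre expression.

Stain spare ganglia from several untreated adults for CD31 and NeuN. Score the fraction of neurons that are red against a reporter-negative control, since this pattern has had little testing across reporters. Rebuild the masks from CD31-positive tubes, because deleting round cell bodies could leave axons behind. Run the distance transform on those new masks.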